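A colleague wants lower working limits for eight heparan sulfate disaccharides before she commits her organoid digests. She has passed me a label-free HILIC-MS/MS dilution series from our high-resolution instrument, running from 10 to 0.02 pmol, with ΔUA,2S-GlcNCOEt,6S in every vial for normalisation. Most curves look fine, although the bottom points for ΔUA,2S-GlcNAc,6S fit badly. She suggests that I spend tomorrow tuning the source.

The awkward analyte is the one that differs from our internal standard by a single CH₂. Because the spike stays fixed down the series, anything it adds to that channel will eventually outweigh the analyte. Tuning could simply boost both together. Such background can cost about an order of magnitude at the low end, even while the fragile trisulfated species behaves well. The evidence is slim and the mechanism unsettled, so I need to test our own bottle.

1. I will run solvent and replicate vials of internal standard alone, reading every analyte's transitions. These matter most, and they go ahead of concentrated standards so that carryover cannot confuse me.

2. I will repeat this at several spike concentrations. Raw background area rising in proportion would identify the source.

3. I will compare any peak with authentic ΔUA,2S-GlcNAc,6S. The same retention and fragment ratios would suggest an impurity, which no resolving power can separate, so I would try less spike, another lot or another standard. A peak following the internal standard's retention would suggest co-isolation or an in-source product, so I would alter the isolation window, fragments or gradient.

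4. I will settle on the lowest spike with reproducible areas and use that final concentration in both calibrants and organoid digests.

5. I will rebuild the curves with extra levels between 0.025 and 0.25 pmol, plotting R, the summed fragment area over the internal standard area. Before subtracting anything, I will look for a positive intercept or plateau.

6. I will take the standard deviation s of R in spiked blanks, estimate detection and quantification limits as 3.3s/slope and 10s/slope, and verify them with replicate standards nearby.

Any organoid signal that I cannot distinguish from the spiked blank will be reported as not detected. Should that blank prove empty, her tuning idea becomes sensible, along with checks for adsorption and suppression.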